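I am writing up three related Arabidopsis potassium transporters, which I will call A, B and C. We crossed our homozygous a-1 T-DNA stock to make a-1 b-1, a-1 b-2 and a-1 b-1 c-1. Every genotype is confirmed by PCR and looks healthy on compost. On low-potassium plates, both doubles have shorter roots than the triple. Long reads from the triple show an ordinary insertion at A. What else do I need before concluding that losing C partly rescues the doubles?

You need the structure around a-1 in each line. PCR establishes that the insertion is present and the intact allele absent. Your stock could still hold several structural versions, with different crosses fixing different ones, and structure might also change during breeding. A rearrangement present only in the doubles could mimic rescue in the triple while having no visible effect on compost.

1. Trace the individual parent of each line, and sample the seed generation you put on the plates.

2. Obtain long reads from both doubles and any single mutants in the comparison. Assemble the locus separately for each. This matters most, because the triple's sequence cannot validate its relatives.

3. In every line, including the triple, divide windowed depth by the genome-wide median over several hundred kilobases on both sides. Expect about 1 without duplication, 1.5 for a heterozygous duplication and 2 for a homozygous one. A duplication longer than your reads can leave normal-looking flanks. Use split reads to find breakpoints and orientation.

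4. If a variant appears, screen individuals from every line and the a-1 stock by breakpoint PCR or a copy-number assay. Testing n random plants detects a type at frequency p with probability 1 − (1 − p)^n, so 29 plants give about 95% for a frequency of 10%.

5. Grow the a-1 stock on low potassium and score roots individually. Distinct classes would suggest hidden variation.

6. Rebuild the key double and triple with an independent allele of A. Agreement between b-1 and b-2 does not settle this, because both doubles could carry the same rearrangement beside a-1.

Claim rescue if it holds across independent alleles, and test whether short roots cosegregate with any variant. Raised expression across neighbouring genes would support a dosage effect without identifying the causal gene. Evidence for such differences between relatives comes from one locus, so their frequency is unknown and your lines may well match. Report structure only for those you examine.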